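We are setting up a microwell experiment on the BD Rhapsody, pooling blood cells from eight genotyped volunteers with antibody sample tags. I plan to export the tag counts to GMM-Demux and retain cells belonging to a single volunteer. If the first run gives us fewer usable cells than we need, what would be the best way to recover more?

Most people would buy more tag reads. Yet in CellPlex-tagged lung tumour cells, excess depth makes GMM-Demux and HTODemux increasingly mistake singlets for doublets, which might reflect background turning positive. Your microwells need their own test.

Run GMM-Demux beside demux_tags or deMULTIplex2, both safer choices than hashedDrops or hashSolo, on the same cells at 1%, 10%, 50% and 100% of tag reads. If only GMM-Demux's doublets keep mounting, switch, checking genotypes for missed doublets and counting unassigned cells. Resequence only if the final increment still improves assignments.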